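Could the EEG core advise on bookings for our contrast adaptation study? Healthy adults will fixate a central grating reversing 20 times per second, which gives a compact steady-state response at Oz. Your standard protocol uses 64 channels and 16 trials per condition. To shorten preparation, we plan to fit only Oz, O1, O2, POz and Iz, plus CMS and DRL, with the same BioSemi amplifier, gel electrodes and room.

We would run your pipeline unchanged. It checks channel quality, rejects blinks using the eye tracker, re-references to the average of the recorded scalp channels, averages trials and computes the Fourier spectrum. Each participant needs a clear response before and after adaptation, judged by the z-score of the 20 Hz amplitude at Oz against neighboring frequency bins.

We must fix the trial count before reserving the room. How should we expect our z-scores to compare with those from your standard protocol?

The step that changes meaning with five electrodes is the average reference. With 64 channels, Oz is compared with the whole head. With yours, it is compared with itself and four surrounding sites, which works out to four fifths of the difference between Oz and the mean of those neighbors. I therefore expect a much smaller amplitude in microvolts.

My first worry is that the z-score would fall with it, but that score depends on the neighboring frequency bins too, and they undergo the same subtraction. Much of the background EEG is shared across such closely spaced electrodes and should cancel, while a compact peak at Oz partly survives. For illustration, if the neighbors carry half the Oz response, you keep 40 percent of the signal. If the noise is equally large at all five sites and correlates at 0.8, you also keep 40 percent of its amplitude, and the z-score is unchanged. More strongly shared noise would put you ahead.

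A broad response would cancel badly, but your central grating and compact topography argue against that. Electrode and amplifier noise do not cancel, though the same gel electrodes, amplifier and room give me no reason to expect more of either. Losing the frontal channels costs nothing for blink rejection because the eye tracker handles it. The remaining risks are individual ones, such as a peak displaced toward POz or neck muscle activity at Iz.

Would extra trials be cheap insurance? At best, the z-score grows roughly with the square root of their number, so doubling the recording buys about 40 percent. Here it could buy less, since repeated viewing can adapt the baseline, while a longer test block lets adaptation fade unless you top it up. Extra trials could thus dilute the difference you want to measure.

I expect z-scores broadly comparable to our standard ones, and possibly higher. I am confident about the smaller amplitudes and moderately sure about the z-scores, so I would plan on 16 trials per condition. Before confirming the booking, I would rerun a few 64-channel recordings with a similar stimulus using only your five channels, selected before re-referencing, to check that there is enough margin for the weaker adapted response.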